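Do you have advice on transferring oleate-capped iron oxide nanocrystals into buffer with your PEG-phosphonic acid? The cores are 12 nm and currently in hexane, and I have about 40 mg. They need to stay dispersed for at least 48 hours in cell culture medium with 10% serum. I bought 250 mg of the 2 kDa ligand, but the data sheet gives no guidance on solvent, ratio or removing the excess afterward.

I would do the exchange in THF with about 4 mg of ligand per mg of particles. Try 10 mg of particles first, which leaves enough ligand for the rest and a repeat.

Precipitate them with ethanol, redisperse the damp pellet in 5 mL of THF, and add 40 mg of ligand, warming to dissolve it. Shake overnight at 50 °C in a sealed vial, avoiding stir bars, which collect particles. Chloroform with a little methanol also works if solubility is poor.

Precipitate with three to five volumes of hexane, centrifuge, and repeat twice from THF to remove oleic acid. Dry briefly under nitrogen and disperse in pure water. Remove free PEG with five rounds in a 50 or 100 kDa centrifugal filter, never spinning dry, or dialyze for two days if the particles stick. Transfer into HEPES and sterilize through a 0.22 µm filter. Avoid storage in PBS, because phosphate competes for the surface.

Expect roughly 20 to 35 nm by DLS in water. Then test for 48 hours at 37 °C in complete medium, alongside a medium-only control because serum also scatters. Cloudiness in water or salt usually means incomplete exchange, so repeat with fresh ligand. If aggregation appears only slowly in medium, switch to a PEG bearing several phosphonate anchors, which resists displacement better.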